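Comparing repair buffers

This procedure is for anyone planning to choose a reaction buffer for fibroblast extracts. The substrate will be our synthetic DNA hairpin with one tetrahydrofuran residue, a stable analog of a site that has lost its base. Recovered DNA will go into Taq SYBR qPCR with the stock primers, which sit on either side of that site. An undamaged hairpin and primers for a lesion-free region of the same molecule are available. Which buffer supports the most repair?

Use the stock primers. Special placement matters when polymerase can get past a lesion and make unrepaired DNA look repaired. That happens in a hairpin containing the oxidized base thymine glycol, where a primer extending one nucleotide beyond the damage improves discrimination. Our substrate carries a missing-base analog, which strongly blocks Taq in hairpin DNA, so flanking primers already distinguish damaged from restored molecules.

1. Incubate equal amounts of substrate and extract in each buffer for the same time, in replicate. This leaves the buffer as the only intended difference.

2. Set aside untreated substrate and undamaged hairpin. They define zero and complete repair in the calculation.

3. Stop the reactions and purify all DNA in the same way. Otherwise, repair could continue, and different salts could carry into the PCR.

4. Dilute into the assay's usual working range and run the standard cycling program. The lesion itself supplies the discrimination by halting the polymerase.

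5. Amplify both the region spanning the site and the lesion-free reference, in separate wells. The reference counts molecules regardless of repair, so poor recovery will not be mistaken for poor activity.

6. Subtract the reference threshold cycle from the test threshold cycle for each sample. Then subtract the same difference for the undamaged hairpin. The result, ΔΔCt, expresses the delay relative to fully intact DNA.

7. Calculate f = 2^(−ΔΔCt). When product doubles every cycle, each cycle of delay means half as much copyable template.

8. Calculate repair as (f − b)/(1 − b), where b is f for the untreated substrate. This removes the signal present before any extract is added.

9. Average the replicates, so that one stray tube does not decide the outcome, and adopt the buffer with the highest corrected repair.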